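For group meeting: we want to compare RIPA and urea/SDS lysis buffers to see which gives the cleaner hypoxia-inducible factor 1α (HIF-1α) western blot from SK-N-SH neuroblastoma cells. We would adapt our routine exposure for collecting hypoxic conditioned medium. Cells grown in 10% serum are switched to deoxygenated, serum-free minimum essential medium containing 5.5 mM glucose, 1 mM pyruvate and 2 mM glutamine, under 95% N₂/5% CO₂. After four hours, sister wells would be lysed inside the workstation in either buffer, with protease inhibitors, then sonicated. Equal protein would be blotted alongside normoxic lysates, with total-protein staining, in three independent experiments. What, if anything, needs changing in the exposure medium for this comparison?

The exposure was designed for collecting conditioned medium, where omitting serum keeps added proteins out of the sample. Its new job is to leave enough HIF-1α inside the cells for two lysis buffers to be compared. That requires degradation to stop while synthesis continues.

Degradation depends on oxygen-requiring prolyl hydroxylases. Deoxygenated medium under 95% N₂/5% CO₂ should suppress them promptly, and four hours is ample time for accumulation. Reoxygenation could destroy the protein within minutes, but lysis inside the workstation removes that opportunity.

Synthesis requires energy, which must come mainly from glycolysis when oxygen is nearly absent. Pyruvate and glutamine could not substitute, so the glucose supply matters. As an illustration, 2 mL at 5.5 mM contains 11 µmol. A million cells consuming a generous 1 µmol per hour would use 4 µmol, leaving well over half. Glucose exhaustion is therefore not expected at ordinary culture densities. The medium also supplies essential amino acids and glutamine for translation.

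The same estimate gives about 4 mM lactate. Minimum essential medium formulated for 5% CO₂ contains roughly 26 mM bicarbonate, so that acid load would lower the pH by only about 0.1 unit.

Serum withdrawal can reduce growth-factor-driven HIF-1α translation, and severe hypoxia also slows protein synthesis. However, these cells have serum until the exposure begins and remain fed throughout. A partial fall in synthesis is set against a large extension of a half-life normally measured in minutes, so clear accumulation is still expected. Any reduction would also be shared by the sister wells, leaving both buffers with the same starting material. Adding serum back would introduce albumin carryover, which could distort the protein assay and the total-protein stain.

The medium change could matter if the aim were to attribute the entire difference from normoxia to oxygen. Here, the normoxic lysates serve to help identify the induced band, while the comparison of interest lies between identically exposed wells. Total-protein staining checks loading across the two buffers, and three independent experiments show whether the preference repeats.

Nothing in the exposure medium needs changing, and the comparison should go ahead as planned.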